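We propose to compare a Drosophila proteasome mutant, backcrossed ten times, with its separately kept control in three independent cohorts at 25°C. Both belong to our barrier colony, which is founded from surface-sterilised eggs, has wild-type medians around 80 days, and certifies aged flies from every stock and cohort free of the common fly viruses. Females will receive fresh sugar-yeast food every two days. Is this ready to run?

Review. Genetic background is the standard objection, and ten backcrosses reasonably answer it.

Stocks housed apart can still pick up differences that are later ascribed to the mutation, much as a passaged viral mutant drifts away from its repaired control at unexamined sites. In flies, a covert Nora virus infection can probably shorten the control's life enough to fake a 30–60% extension. For that to happen, infection has to go undetected. Your colony already checks each stock and cohort in old age, when the virus is easiest to find, and its wild types live a full span.

These are the conditions under which the ordinary comparison works, so run it as written. Age the genotypes side by side, compare the cohort medians by ANOVA, and follow any consistent difference with genetic rescue or an independent allele.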